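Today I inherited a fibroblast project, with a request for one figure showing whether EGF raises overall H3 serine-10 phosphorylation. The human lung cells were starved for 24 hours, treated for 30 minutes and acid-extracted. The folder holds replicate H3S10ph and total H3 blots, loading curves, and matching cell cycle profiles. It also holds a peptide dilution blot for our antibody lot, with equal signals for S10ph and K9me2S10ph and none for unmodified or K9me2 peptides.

A rushed figure could wrongly show no response if its antibody were blocked by dimethylation at lysine 9. Many are, and in starved fibroblasts the measurable gain after EGF appears on just those tails. With a blocked or untested reagent, I would want a validated H3K9me2S10ph antibody as my lead probe and the ordinary one beside it.

This lot, however, binds the phosphorylated peptide equally well with or without K9me2, and ignores the unphosphorylated versions. It counts both forms together, which suits a question about overall phosphorylation. I can use the existing blots.

I will check the band intensities against the loading curves, take each lane's ratio of S10ph to total H3, and scale those ratios so that vehicle averages one. The matching cell cycle profiles make a mitotic explanation unlikely. I will plot every replicate with the mean and its confidence interval.

The legend will describe bulk serine-10 phosphorylation. Evidence on which form responds is inconsistent across labs, so anyone wanting to make that further claim should test it directly.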